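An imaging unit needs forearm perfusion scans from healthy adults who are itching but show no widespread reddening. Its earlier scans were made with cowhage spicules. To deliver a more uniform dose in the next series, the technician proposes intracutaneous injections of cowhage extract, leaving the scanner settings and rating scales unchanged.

Cowhage loses its nearly flare-free character when injected. Expect an axon-reflex flare about ten times the area seen with spicules, probably because the extract reaches deeper mechano-insensitive C-fibres. For injection, use 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both generally itch without widespread flare, and the slight local redness that BAM8-22 may cause at this low dose is acceptable. Evidence is limited, so confirm the response against vehicle and histamine in a pilot.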